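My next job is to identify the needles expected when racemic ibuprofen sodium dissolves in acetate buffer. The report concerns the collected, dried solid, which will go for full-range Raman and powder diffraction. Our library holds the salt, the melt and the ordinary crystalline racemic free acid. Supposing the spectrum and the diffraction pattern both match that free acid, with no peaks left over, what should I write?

A small library would worry me if I were inferring amorphous material from one melt-like band or a rounded outline. An unfamiliar crystal can share that band, and round particles can conceal crystals.

Here I would have a positive match to a known crystal across the spectrum, with diffraction independently identifying the same lattice. Nothing would remain for a missing reference to explain, and the dried solid is exactly what I was asked about. The usual references suffice. Given those matches, I will report the needles as ordinary crystalline racemic ibuprofen free acid.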